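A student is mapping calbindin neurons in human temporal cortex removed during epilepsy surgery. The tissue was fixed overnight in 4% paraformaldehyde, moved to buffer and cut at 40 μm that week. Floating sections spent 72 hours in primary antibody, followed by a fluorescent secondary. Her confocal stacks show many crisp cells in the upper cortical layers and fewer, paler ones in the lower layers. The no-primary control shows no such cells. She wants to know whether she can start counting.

The decision follows from how a cell becomes bright. Antibody enters through both cut faces and binds as it moves inward. A cell's signal therefore depends on how much target it holds and how much antibody reaches it. Brightness reflects the target when delivery is adequate.

Diffusion time grows roughly with distance squared and rises as tissue becomes harder to cross. Years in fixative leave brain heavily cross-linked, which may explain why archived 50–100 μm sections can stay faint inside after 72 hours. Those sections merit ultraviolet exposure beforehand to lower autofluorescence, and one or two further 72-hour rounds of fresh primary.

This tissue was fixed for one night, so that prolonged cross-linking never occurred. Three days is ordinarily ample for the 20 μm journey to its center. Every cortical layer also meets the antibody at the same two faces, so delivery gives no reason to doubt the laminar pattern.

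She should keep her single incubation, make the routine check through each stack, and count cells by layer with her usual sampling scheme.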